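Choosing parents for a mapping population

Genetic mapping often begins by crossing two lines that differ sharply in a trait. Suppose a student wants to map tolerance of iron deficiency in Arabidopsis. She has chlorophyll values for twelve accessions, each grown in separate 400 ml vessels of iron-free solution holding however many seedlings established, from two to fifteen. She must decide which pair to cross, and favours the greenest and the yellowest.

Her ranking may partly reflect seedling numbers. Roots short of iron absorb extra manganese and zinc, which are thought to add to chlorosis. Where many roots share a vessel, each receives less and the leaves stay greener. She could therefore spend generations pursuing a difference that is not inherited.

Before crossing, she should rescore the accessions singly in replicate 400 ml vessels, with undiluted manganese and zinc and matching iron-supplied controls. Parents should be chosen from differences that persist. Whether all accessions respond equally to crowding is unknown, which she can check by including a second density.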